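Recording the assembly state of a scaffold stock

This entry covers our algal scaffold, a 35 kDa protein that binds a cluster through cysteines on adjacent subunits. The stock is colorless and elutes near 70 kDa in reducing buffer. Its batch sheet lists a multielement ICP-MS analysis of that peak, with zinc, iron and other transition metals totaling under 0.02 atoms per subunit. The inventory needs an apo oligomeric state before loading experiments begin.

A cluster-free dimer can mislead when a stray metal ties its cysteines together. That would require about 0.5 metal atoms per subunit. This peak contains far too little, so size it normally, without overnight chelation or a ligand mutant.

1. Equilibrate the column in degassed buffer containing fresh DTT, because exposed cysteines can otherwise form disulfides between chains.

2. Run size standards in the same buffer, since elution volumes drift as a column ages.

3. Inject the analyzed stock at the working concentration and at a tenfold dilution. A weakly associated dimer will tend to elute later when diluted.

4. Divide the apparent mass by 35 kDa to estimate the number of subunits. Use light scattering if the protein may be elongated, because shape also affects elution.

5. If the ratio remains near two, enter the stock as an apo dimer. With metal and disulfides excluded, a protein interface is the reasonable explanation.

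6. Record the buffer and concentration and attach the batch sheet, so that later users know which conditions the assignment covers.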